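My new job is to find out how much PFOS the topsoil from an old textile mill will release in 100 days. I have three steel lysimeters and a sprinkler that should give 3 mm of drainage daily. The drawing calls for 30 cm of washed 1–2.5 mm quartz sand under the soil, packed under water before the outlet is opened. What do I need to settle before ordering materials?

Once that outlet opens, everything leaving the soil must cross 30 cm of unsaturated sand. Such a bed holds PFOS back, probably at air-water interfaces, and it is months before the main breakthrough gets under way. I could finish with very little in my bottles even if the soil releases plenty.

How does my water budget compare? I get 300 mm in total. The modelled guide for thick, coarse sand at about one-fifth saturation is a mean delay of some 60 mm per centimetre, making 1,800 mm here. Concentrations would start climbing long before that, and the guide may overstate retention, but I can't ignore six times my entire drainage.

So I need a direct check. I'll assemble two small outlets and put the specified bed in just one. Both get the same PFOS feed, diluted to the level I expect in leachate, dripping at 3 mm a day. I mustn't hurry it by flooding them, since PFOS comes straight through thinner beds in fast, saturated columns. What I want is the gap between the curves in millimetres drained.

If that gap is a substantial slice of 300 mm, I'll first try small versions with the mill soil over less sand or none. I'll judge whether that helps by also checking for PFOS-carrying fines in the water and for shifts in soil moisture.

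If I end up keeping the bed, I'll need a retention term for it in the model and an extension long enough to observe the main rise. With this packing and sudden drainage, I should expect a little pulse at the start and carry on sampling when it subsides.

At teardown I'll measure PFOS in the soil and the sand and reconcile both with the leachate. Whatever is in the sand counts as released. Today I'll order parts for the two outlets and add sand extractions to the budget.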